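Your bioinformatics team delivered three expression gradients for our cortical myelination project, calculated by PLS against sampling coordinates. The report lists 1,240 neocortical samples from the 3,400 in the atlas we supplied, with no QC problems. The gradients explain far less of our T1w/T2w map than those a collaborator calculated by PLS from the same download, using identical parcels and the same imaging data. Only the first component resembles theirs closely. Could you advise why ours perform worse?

Most likely, we fitted only neocortex while your collaborator fitted the whole brain and then extracted cortical scores. Our 1,240 samples suggest an anatomical filter. Cortical expression is comparatively uniform, so excluding other structures removes contrasts that help PLS find the spatial axes. This can preserve the first component while altering later ones and weakening the fit to T1w/T2w. Ask for their sample count and response variables.

- If they used about 3,400 samples, we should refit on those, normalizing all structures together within each donor, and score the same cortical parcels.
- If their response was T1w/T2w, their fit is inflated by construction and needs testing on held-out regions.
- If both match ours, compare donor normalization, gene filtering and signed versus absolute left-right coordinates.

Compare all three components jointly, since later ones can swap or mix. If the gap remains, send us their script so we can change one step at a time, checking fits with spin tests and bootstrapping the difference in R².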